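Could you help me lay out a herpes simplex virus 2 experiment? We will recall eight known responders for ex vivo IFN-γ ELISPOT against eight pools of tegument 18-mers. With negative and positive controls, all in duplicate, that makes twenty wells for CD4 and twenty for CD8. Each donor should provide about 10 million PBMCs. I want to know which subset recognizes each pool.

Plan on one anti-CD8 separation per donor, and plate both fractions. Splitting the sample for two depletions would fill only half your wells at full input. For responses like yours, the CD8 cells normally discarded on the beads yield roughly the same counts as CD4-depleted PBMCs.

1. Count the PBMCs and add washed M-450 anti-CD8 Dynabeads, about five per expected CD8 cell. Mix at 4°C for 20 minutes.
2. Collect the unbound fraction on the magnet for your CD4 wells. Flow cytometry can confirm over 95% CD8 depletion.
3. Wash the captured cells twice, leaving the beads on. They need no added antigen-presenting cells.
4. Bring each fraction to 2 ml and dispense 100 µl per well.
5. Use each peptide at 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4. The low dose weakens or abolishes CD8 responses, while the high dose reduces CD4 counts for unknown reasons.
6. Incubate for 24 hours and report spots per 500,000 starting PBMCs.

Other beads or antigens would call for a comparison with ordinary depletion first. CD4 cells give substantially fewer spots when bead-selected, so order only the anti-CD8 beads.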